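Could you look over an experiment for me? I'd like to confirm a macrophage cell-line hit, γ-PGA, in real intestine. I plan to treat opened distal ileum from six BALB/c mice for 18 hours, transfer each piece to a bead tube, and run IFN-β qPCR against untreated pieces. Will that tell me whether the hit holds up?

You could miss it that way. Explants can drop villi into the medium, and that's where IFN-β rises under your conditions, with no clear rise in the leftover tissue. My bet is that the responding cells ride off inside them.

Save the medium and add gentle cold PBS rinses. My first try would be 500 × g for 5 minutes at 4 °C, checking microscopically that the villi come down. Lyse them straight away. Pair pieces by mouse and Peyer's patch status, and judge your hit only after assaying pellet and segment separately.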